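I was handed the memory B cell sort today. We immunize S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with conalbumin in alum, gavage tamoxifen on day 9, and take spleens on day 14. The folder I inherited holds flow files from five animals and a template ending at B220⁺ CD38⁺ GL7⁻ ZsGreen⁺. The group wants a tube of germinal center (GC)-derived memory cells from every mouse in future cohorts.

What does green actually tell me? It records S1pr2 expression, which also occurs in activated cells heading straight to memory. Perhaps half my tube would never have entered a GC.

Could I gavage later? Those cells keep arising, so no. An IgM⁻ IgD⁻ gate would cost me half or more of the cells I want, and conalbumin bait might concentrate the ones I don't.

I need a record of divisions, so I'll request a cross bringing in Vav-tTA and Col1a1-tetO-H2B-mCherry. On day 6, I'll shut off mCherry with 2 mg doxycycline intraperitoneally, maintaining it for six days at 1 g/L in 5% sucrose water. Every division will then halve the red signal. I'll extend the template with an mCherry-low gate, drawn per mouse between GC and follicular cells, and label the tubes "predominantly GC-derived."

Not every lab sees the same thing, so my pilot must show dim GC cells, unswitched bright memory, and more mutations in dim memory. If breeding is refused, I'll collect switched cells and make claims only about those.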